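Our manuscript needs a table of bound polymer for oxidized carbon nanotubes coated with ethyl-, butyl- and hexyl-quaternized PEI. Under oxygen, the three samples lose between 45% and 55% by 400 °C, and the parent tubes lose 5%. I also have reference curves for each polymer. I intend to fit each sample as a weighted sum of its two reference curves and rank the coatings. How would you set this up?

I would build the table from nitrogen contents. A weighted sum presumes that the components decompose independently, yet these coatings seem to bring the tubes' combustion forward into the polymer's range. Even a convincing fit might therefore inflate loading by a factor of two or three, and the ranking could be wrong too.

Remove free polymer and nitrogenous residues by washing, then dry to constant weight. Obtain replicate CHN values for the parent tubes, all three hybrids and all three polymers. Each derivative needs its own reference, with its counterion, because their nitrogen fractions differ.

For each pair, bound polymer in wt% is 100 × (N_hybrid − N_parent)/(N_derivative − N_parent), assuming the polymer keeps its composition on binding. Tubes make up the balance. Trust only gains and rankings that clearly exceed the replicate spread.

Support for early combustion is still indirect. Look for it as TGA loss that polymer and parent tubes cannot account for, and verify the loadings by subtracting polymer in the supernatants and washes from the dose.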